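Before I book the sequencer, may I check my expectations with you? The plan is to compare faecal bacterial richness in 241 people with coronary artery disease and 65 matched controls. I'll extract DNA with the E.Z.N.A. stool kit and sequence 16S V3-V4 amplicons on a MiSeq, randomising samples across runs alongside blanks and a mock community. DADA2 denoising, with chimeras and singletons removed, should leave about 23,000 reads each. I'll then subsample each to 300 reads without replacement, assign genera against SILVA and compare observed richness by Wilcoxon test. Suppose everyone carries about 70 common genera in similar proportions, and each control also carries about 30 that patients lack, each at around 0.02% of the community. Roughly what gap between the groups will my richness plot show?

Your true gap is 30 genera, but the plot will only count those that survive subsampling. At 300 reads, a genus at 0.02% contributes 0.06 reads on average, giving about a 6% chance of detection. Each control will therefore show only about 1.7 of its 30 extra genera.

The common genera, if roughly even, get about four reads each, so around 69 appear in both groups. Uneven abundances would lower both counts alike. Your common genera are thus nearly saturated while the ones that distinguish the groups are barely sampled.

Discarding reads need not be harmful in itself. At 10,000 reads, each rare genus averages two reads and you would recover roughly 26 of the 30. At 20,000, you would recover about 29. Denoising and singleton removal will trim those figures, since each starts with only four or five reads, but that loss is much smaller than the 94% missed at 300.

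As planned, expect a gap of about two genera, roughly 71 versus 69. The Wilcoxon test may well be significant, but the plot would badly understate the difference. Book the sequencer, but rarefy to the greatest depth nearly all samples reach, perhaps 15,000 to 20,000 reads, where the gap should be in the twenties.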